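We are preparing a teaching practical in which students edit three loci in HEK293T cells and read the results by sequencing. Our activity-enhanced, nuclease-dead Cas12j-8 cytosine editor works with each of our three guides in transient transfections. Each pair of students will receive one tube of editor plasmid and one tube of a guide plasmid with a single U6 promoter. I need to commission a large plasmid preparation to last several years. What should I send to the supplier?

Plan on sending U6 followed by three repeat-spacer units and a terminator. Although Cas12j needs RuvC to process arrays in vitro, your dead editor should work about as well from this layout in HEK293T cells as from single guides, so omit tRNAs and ribozymes. The evidence is limited, so test a small preparation against each guide alone and the three plasmids mixed, keeping editor and total guide DNA equal. If it matches the mixture within replicate variation at every locus, place the order. Consider processing elements only if the array alone underperforms.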